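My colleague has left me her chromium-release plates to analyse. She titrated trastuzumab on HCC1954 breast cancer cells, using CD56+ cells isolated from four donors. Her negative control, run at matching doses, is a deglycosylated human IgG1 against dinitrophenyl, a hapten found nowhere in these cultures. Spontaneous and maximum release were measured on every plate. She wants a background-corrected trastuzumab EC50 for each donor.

A deglycosylated control alongside primary NK cells makes me pause. When such a control is made from the targeting antibody, it still coats the tumour cells. Sensitive donor effectors can then kill substantially at high doses, even if receptor-binding and NK92 tests were blank, and subtracting that signal understates the parent's effect.

Her control recognises an absent hapten, however. It cannot coat the targets, so neither weak Fc contacts nor a trace of glycosylated molecules would direct NK cells against them. It is an ordinary nonbinding control, and I can use it as background in the ordinary way.

I will convert counts to specific lysis with 100 × (experimental − spontaneous)/(maximum − spontaneous), then subtract the matching control value for that donor. This removes natural killing. Next I will fit a four-parameter logistic curve to each donor's corrected trastuzumab values and confirm that both plateaus are covered. She will get four EC50 values with confidence intervals, along with their geometric mean. No additional plates are needed.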